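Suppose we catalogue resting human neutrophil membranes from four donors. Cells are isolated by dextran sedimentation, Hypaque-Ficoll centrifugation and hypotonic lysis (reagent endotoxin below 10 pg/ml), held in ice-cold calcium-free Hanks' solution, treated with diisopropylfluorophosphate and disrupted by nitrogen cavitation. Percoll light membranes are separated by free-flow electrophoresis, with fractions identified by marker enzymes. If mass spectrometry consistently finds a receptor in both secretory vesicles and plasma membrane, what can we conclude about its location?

A neutrophil leaving the circulation carries secretory vesicles that fuse with its surface more readily than any of its granules, so the first question is whether it stays at rest. It spends roughly an hour or more in dextran and Ficoll, is pelleted, and meets a brief osmotic shock. Some vesicles may fuse during these steps, particularly at room temperature. However, it encounters very little endotoxin and no added chemoattractant. It then waits in ice-cold, calcium-free medium, where fusion is strongly suppressed, while diisopropylfluorophosphate disables its serine proteases. Cavitation breaks it open quickly, leaving most vesicles sealed.

To erase the distinction between compartments, handling would have to discharge much of the vesicle pool. Modest mobilisation is far more likely under these conditions, and extensive discharge would show in the markers. Alkaline phosphatase faces the vesicle lumen and is measurable only with detergent until fusion exposes it, so a substantial latent peak shows that the pool survived. Exocytosis also moves receptors outward, which means it could inflate the surface share but would not readily explain the vesicle signal.

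After disruption, the receptor travels with its membrane, and the two light membrane populations separate imperfectly. Mass spectrometry can detect a small carryover in every donor. This matters if the signal in one fraction is no greater than the marker overlap predicts, which can be judged from the fractions already collected.

The reasonable conclusion is that the receptor resides in both the plasma membrane and secretory vesicles of essentially resting neutrophils, consistent with a surface pool and a mobilisable reserve. A merely trace signal on one side deserves less confidence, and detection alone does not establish the proportions in each compartment or their exact values in circulating cells.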